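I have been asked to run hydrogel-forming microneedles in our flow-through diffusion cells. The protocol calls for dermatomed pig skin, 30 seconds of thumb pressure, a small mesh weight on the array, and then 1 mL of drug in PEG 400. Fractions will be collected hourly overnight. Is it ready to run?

I notice that something lightly held gets submerged and is never looked at again. A hold that suffices during setup can fail under later forces, and the readout won't say so. Tumour cells can tear a gelatin coating off glass, probably by pulling, and the gaps get scored as digestion.

My equivalent would be an escaped array scored as a poorly permeating drug. These needles swell on skin water, hardly at all in PEG 400, so early lifting means no delivery. That happens in Franz cells, and I suspect it could in ours.

So I'll change the mounting first. I'll put a 0.5 mm spacer around the array for swelling room, clamp a rigid open grid over it, and only then add liquid. An overnight pilot should end with swollen needles still embedded before I commit the samples.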